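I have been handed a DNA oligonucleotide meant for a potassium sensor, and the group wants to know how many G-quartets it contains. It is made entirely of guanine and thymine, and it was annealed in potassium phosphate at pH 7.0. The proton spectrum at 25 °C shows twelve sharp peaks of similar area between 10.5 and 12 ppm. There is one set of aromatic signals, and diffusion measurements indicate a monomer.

Could a whole quartet be missing from this spectrum? That can happen when loop cytosines pair on top of an outer quartet. The pair gains and loses a proton near neutral pH, which can broaden all four neighboring iminos away, and I would then need to titrate the folded sample to below pH 6. But this strand has only guanine and thymine, so no such pair can form. I will use the spectrum I have. Twelve one-proton signals, at four per quartet, give three quartets, which I will confirm with the usual H1–H8 NOEs.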